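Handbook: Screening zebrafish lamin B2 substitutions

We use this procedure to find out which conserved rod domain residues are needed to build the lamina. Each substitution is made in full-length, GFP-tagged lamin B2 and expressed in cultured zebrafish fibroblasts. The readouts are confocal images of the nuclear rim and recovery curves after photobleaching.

1. Build wild type and every mutant twice, with the CaaX cysteine intact and changed to serine. Its farnesyl anchor can hold poorly assembled lamin immobile at the rim, fooling both readouts.
2. Image and bleach both sets, comparing mutants with their matching wild type at similar expression, because anchor loss itself weakens rim targeting.
3. Review both sets before calling a residue dispensable. Defects seen only without farnesylation suggest that the anchor compensates. Evidence for this is limited to a fly lamin, so these pairs are our check in zebrafish.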